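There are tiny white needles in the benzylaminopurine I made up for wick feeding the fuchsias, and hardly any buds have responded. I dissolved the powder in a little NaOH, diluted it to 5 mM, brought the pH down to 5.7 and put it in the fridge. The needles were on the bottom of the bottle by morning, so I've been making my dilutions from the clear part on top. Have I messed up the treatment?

Probably, yes. The needles are almost certainly BAP, which is poorly soluble at pH 5.7, especially in the cold. The clear liquid therefore held well under 5 mM, and your plants got a lower, unknown dose. The weak response doesn't yet tell you whether the buds are sensitive.

1. Make a fresh stock. For 50 mL at 5 mM, dissolve 56 mg in about 1 mL of 1 M NaOH, then add water to volume while stirring.
2. Leave it alkaline, refrigerate it and check for crystals before each use.
3. Dilute to working strength before adjusting the pH. At 100 µM or below it should stay dissolved at pH 5.7, but leave some overnight beside the plants to check.
4. Give controls the same NaOH and pH adjustment, and replace the old wicks.

Restart on untreated plants if you can, trying 10, 30 and 100 µM if the dose isn't established. Weigh the reservoirs to confirm uptake. If they drink but the buds stay dormant, try painting BAP directly on the buds with 0.05% Tween 20.

Keep some of the old clear liquid. Its absorbance near 270 nm, against fresh standards diluted in the same buffer, will tell you roughly what the first plants received.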